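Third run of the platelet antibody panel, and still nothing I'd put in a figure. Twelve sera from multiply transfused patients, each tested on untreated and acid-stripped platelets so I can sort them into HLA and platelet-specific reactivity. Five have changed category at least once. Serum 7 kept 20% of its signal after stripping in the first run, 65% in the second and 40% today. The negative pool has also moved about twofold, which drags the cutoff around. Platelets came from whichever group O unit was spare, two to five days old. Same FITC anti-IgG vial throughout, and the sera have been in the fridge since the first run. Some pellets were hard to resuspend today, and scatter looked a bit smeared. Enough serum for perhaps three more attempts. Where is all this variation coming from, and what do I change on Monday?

My best bet is the platelets, with inconsistent acid treatment on top. Each unit brings different HLA and HPA types, so a serum containing mixed antibodies can really change category between donors. Storage age also shifts background. The sticky pellets and smeared scatter suggest activation or acid damage, while incomplete stripping would make HLA antibodies look platelet-specific. The conjugate and refrigerated sera are lesser suspects, but freeze the sera in single-use aliquots now and spin them hard before use.

On Monday, use no patient serum. Get platelets under a day old from two or three group O donors you can recall, ideally HLA and HPA typed, and keep them separate. Wash at room temperature with EDTA and about 1 µM PGE1, spinning at around 800 g with a low brake. Make fresh citrate buffer, confirm pH 3.0, and try 2, 5 and 10 minutes on ice, neutralising immediately with excess buffer. Handle a mock-treated aliquot alongside.

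Stain with W6/32 or anti-beta-2-microglobulin for stripping, a complex-dependent CD41/CD61 antibody for glycoprotein integrity, and CD62P for activation. Choose the shortest treatment that removes about 90% of the HLA signal while preserving glycoprotein staining and scatter. More residual HLA than that means inadequate stripping, poor scatter only after acid means acid damage, and poor scatter in both tubes points to the platelets or washing.

Once that works twice, test all twelve sera together on the same donors, with fixed platelet numbers and known anti-HLA and anti-HPA controls. Run the negative pool in triplicate on both treated and untreated platelets, since acid changes background, and subtract the matching value before calculating retention. Even well-stripped platelets keep some HLA, so only call a serum platelet-specific if it retains clearly more signal than the anti-HLA control in that run. Set separate cutoffs from several individual negative sera, and allow mixed and indeterminate categories. Serum 7 may well be mixed.

If stripping stays erratic, spend the remaining serum on MAIPA or a glycoprotein bead assay, plus an HLA class I bead screen. Reserve an aliquot for that now.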